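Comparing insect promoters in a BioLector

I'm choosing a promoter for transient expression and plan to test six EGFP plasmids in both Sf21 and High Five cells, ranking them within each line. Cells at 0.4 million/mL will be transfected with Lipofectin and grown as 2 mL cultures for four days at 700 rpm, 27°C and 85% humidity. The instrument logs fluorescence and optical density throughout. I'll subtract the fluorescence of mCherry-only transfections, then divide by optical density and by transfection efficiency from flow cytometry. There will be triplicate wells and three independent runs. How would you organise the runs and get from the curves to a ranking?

The BioLector estimates density from scattered light, which reflects cell size as well as number. Within one line, however, wells share the inoculum, reagent and shaking, so this bias should be largely common to all six plasmids and is unlikely to reorder them. Your normalisation is suitable.

Fit both lines on each 48-well plate: six plasmids plus the mCherry blank, in triplicate, take 42 wells, leaving six for medium. Randomise positions and use fresh cells and complexes each run. Subtract time-matched blanks, normalise as planned, and average over a fixed window, such as 48–72 hours. Average the triplicates, then compare log values within each line with run as a block (n = 3), treating unresolved differences as ties.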